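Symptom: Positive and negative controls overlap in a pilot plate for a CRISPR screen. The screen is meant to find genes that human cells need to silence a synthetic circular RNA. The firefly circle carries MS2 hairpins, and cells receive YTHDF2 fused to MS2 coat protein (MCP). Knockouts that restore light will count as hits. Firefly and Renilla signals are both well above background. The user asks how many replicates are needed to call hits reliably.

Widen the repression window before adding replicates. A knockout can restore only what the effector removed. YTHDF2 removes roughly 40% on plasmid-derived circles, which would make even complete rescue less than twofold.

Unless YTHDF2 itself is your subject, try MCP fusions of CNOT7 and DCP1A. Either can remove over 90% of synthetic-circle output, allowing around tenfold rescue. Do not exclude them because circles lack tails and caps. Catalysis is a poor predictor, since inactive CNOT7 represses and the decapping enzyme DCP2 apparently does not.

Transfect capped, tailed effector mRNA with RNase R-treated firefly and hairpin-free Renilla circles at 6:1:1, totaling 100 ng per well of a 96-well plate. At 48 hours, divide firefly/Renilla by the Flag-MCP value, aiming for 0.1 or less. Confirm hairpin dependence and steady raw Renilla. Never use inactive CNOT7 as the unrepressed control.

The evidence is narrow, so verify the window in your cells, then calculate replicates from the new controls' separation and variance. Hits will concern the chosen effector and need not be RNA decay genes.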